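An alteration made to remove one function often disturbs others that depend on the same material. The whole outcome is then attributed to the intended change.

Consider an enzyme held to a membrane by a helical stem. Replacing the stem with an equally long flexible linker can lower activity, suggesting that its sequence is essential. Yet a linker with about half as many residues can work well. The longer replacement possibly spoils folding too, so one design alone misleads.

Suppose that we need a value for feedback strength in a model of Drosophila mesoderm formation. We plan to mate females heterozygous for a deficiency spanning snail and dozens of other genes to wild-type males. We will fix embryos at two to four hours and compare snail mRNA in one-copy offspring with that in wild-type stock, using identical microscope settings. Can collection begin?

Like the linker, this cross makes two changes under one name. Halving the embryo's snail dose is the intended one, comparable to erasing the stem's sequence. Halving many genes in the female who builds the egg is the incidental one, comparable to disturbing the fold. Again we need a second way of making the intended change, although here it requires no new construct.

The direction of the error has to be learned by measurement. For snail, a maternal deficiency can raise expression enough to make partial compensation appear complete, probably through the egg's contents. Our model would be given far too much feedback.

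The plan therefore needs both cross directions. Obtain the main estimate by mating deficiency males to females of the same genotype as the control mothers. For each direction, divide the mean one-copy signal by the mean two-copy signal to obtain R, and bootstrap embryos for an interval. The fraction of lost expression recovered is 2R − 1. Report both values, and fit the model to the paternal one.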